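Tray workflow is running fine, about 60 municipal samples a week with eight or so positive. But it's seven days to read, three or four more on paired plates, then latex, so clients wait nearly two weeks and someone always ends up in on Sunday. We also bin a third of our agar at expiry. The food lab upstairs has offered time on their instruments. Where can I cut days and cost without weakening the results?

The biggest saving is to report at day 7. Assuming your trays are Legiolert, a positive is a confirmed L. pneumophila result under the manufacturer's method, so plates and latex are only needed for serogrouping, isolates or a client or regulatory requirement. I would make these changes:

- Review your past confirmations by source. If agreement is high, use that to justify the SOP change with your accreditation body. Keep confirming counts above an action level, odd-looking wells, sources with previous false positives and perhaps one in ten of the rest.
- Hold positive trays in the fridge and subculture on Mondays for reading on Thursday or Friday, with urgent ones done at once. Trays are read on the weekday they were set up, so your Sundays probably come from Wednesday and Thursday subcultures.
- Order agar against the reduced workload, as small standing deliveries with an agreed minimum shelf life. If your method allows it, blood agar can replace cysteine-free BCYE, and the food lab may already stock it.
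- Freeze some positive well fluid in about 15% glycerol at minus 70°C or below, so that you can recover isolates for any later investigation.

If clients need confirmation or serogroup 1 status on every positive, ask upstairs for real-time PCR time. An assay for L. pneumophila (mip) and serogroup 1 on well fluid gives an answer within hours. Start with a heat lysate diluted 1:10 to 1:100, include an inhibition control, and compare it with your current method on about 30 positives plus some negatives. If they disagree, PCR may be right, since some groundwater L. pneumophila grow weakly without cysteine and also fail latex. Keep typical colonies with that pattern presumptive until mip PCR or MALDI-TOF identifies them. At eight positives a week, two runs will keep control costs down, though it may still cost more than plates.

Their MALDI-TOF, if they have one, is cheaper per test and could replace the paired plates, provided the library covers Legionella. It cannot routinely serogroup, but it works in about an hour on a washed, extracted pellet from 1 mL of well fluid, so it saves days too. For either instrument, open the wells in your own cabinet and send up only material inactivated by a verified procedure.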